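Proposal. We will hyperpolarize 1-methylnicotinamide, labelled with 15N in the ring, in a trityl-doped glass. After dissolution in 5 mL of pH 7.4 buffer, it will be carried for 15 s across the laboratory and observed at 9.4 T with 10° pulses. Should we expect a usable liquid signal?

Review. A ring nitrogen crossing low field at neutral pH can lose its polarization, probably by exchanging protons, which requires an available lone pair. Nicotinamide itself has one and can arrive with nothing. It survives in ordinary water at pH 12–13 without a protective additive or magnet, its lifetime improving far above its pKa, while D2O fails at neutrality and can hurt in base. Those findings vary between laboratories, and users of that compound should check them.

Your ring nitrogen, however, carries a methyl group, so it has no lone pair to accept a proton, and this derivative does survive neutral transfer. Expect a usable signal with ordinary relaxation losses, and proceed at pH 7.4 as written.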